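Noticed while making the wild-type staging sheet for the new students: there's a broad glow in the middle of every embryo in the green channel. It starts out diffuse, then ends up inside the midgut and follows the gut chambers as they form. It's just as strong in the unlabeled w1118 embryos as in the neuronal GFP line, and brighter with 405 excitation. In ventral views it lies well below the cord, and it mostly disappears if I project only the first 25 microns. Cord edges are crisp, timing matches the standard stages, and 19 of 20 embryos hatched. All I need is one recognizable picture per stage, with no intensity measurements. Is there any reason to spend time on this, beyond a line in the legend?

No, a line in the legend is enough. This is normal yolk autofluorescence: the yolk starts out central, is enclosed by the midgut, and glows strongly under 405 excitation. Your w1118 embryos have already shown that it isn't GFP, and the timing and hatch rate indicate healthy embryos.

Use the 25 micron projection for ventral views, adjusting the depth if it clips the cord. Where the glow doesn't hide anything, I'd leave it in, because gut shape is one of the best staging cues your students can learn.

The legend could read: "The broad central signal is yolk autofluorescence, also present in unlabeled embryos, which becomes enclosed by the developing midgut."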